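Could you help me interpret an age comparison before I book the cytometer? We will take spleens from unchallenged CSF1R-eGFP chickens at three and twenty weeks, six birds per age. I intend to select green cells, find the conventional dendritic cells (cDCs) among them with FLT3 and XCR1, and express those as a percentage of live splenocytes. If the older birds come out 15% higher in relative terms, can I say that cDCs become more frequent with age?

Starting with the green cells is the customary approach, but it leaves out splenic cDCs that have little or no eGFP. Expect to miss about a fifth at three weeks in this line. Such cells also occur at twenty weeks, where you cannot assume the same share. Your 15% could therefore reflect a change in cDC frequency, a change in the share you detect, or both.

Low fluorescence doesn't even imply loss of the receptor. At least in the older birds, reporter-negative cDCs carry as much surface CSF1R as green ones. Why they are dim is unknown.

Run the comparison this way.

1. Prepare splenocytes from every bird, and include a wild-type sample to establish background in the eGFP channel.
2. Stain for 30 minutes on ice with anti-FLT3 (ROS-AV184) at 0.1 µg/ml and XCL1-AF647, which detects XCR1, at 0.2 µg/ml. Wash, then detect the antibody with goat anti-mouse IgG1-PE at 1/2000.
3. Wash again and add SYTOX Blue, diluting the 1 mM stock 1/4000. Dead cells must be excluded because they can bind XCL1 without having its receptor.
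4. Acquire without an eGFP threshold, so that dim cells reach the file.
5. Plot FLT3 against XCR1 for all live singlets. This is the step that matters most, and no eGFP gate should sit above it.
6. Keep the FLT3-high XCR1-positive cluster, confirming its edges with fluorescence-minus-one controls. Leave out weak FLT3 staining, which some macrophage-like cells show.
7. Divide the cluster's event count by the live singlet count. Then split the cluster by eGFP and record both fractions for each bird.

Don't scale up the green counts by a common factor, because that assumes the two ages lose the same share. Conclude that cDCs become more frequent only if the frequencies from step 7 support it, allowing for variation between birds.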